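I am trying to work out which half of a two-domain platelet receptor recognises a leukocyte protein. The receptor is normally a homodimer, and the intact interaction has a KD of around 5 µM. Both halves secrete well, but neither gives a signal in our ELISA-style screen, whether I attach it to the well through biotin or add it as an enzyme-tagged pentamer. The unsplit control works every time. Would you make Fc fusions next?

Run both halves by surface plasmon resonance before making any fusions. Even two negative orientations in a pentamer screen can conceal a domain with essentially normal affinity. Load a streptavidin chip with molar equivalents of tag alone, each half and the unsplit ectodomain. Gel-filter the monomeric leukocyte protein, immediately inject 0.5 to 50 µM, and subtract the tag response. A half that saturates with a KD around 5 µM carries the main site, although dimerisation could still matter. Recovery is thinly documented and not guaranteed. If both fail, check folding and oligomeric state before trying Fc.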